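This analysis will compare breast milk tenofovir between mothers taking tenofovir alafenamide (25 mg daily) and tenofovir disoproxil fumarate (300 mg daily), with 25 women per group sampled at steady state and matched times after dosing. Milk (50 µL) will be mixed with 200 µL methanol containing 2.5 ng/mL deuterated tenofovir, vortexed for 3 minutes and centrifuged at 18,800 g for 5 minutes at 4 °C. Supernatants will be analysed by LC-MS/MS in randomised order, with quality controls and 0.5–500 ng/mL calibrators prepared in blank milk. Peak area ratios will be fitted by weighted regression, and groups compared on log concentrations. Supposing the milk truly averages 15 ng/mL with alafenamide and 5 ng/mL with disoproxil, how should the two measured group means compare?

The measured ratio will depart from the true one only if some step adds or removes tenofovir differently in the two groups, or distorts the response between 5 and 15 ng/mL.

Methanol precipitates protein, but it also extracts lipids and leaves lactose and salts that can suppress ionisation. Vortexing and cold centrifugation could trap some analyte in the pellet, and the phosphonate group can adsorb to metal surfaces in the instrument. However, tenofovir is polar, has little affinity for protein or fat, and is readily soluble at these concentrations. The deuterated standard shares its losses and suppression, and the milk calibrators undergo the same treatment. Residual bias should be roughly 10–15% at most and largely common to both groups.

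The internal standard could itself contribute unlabelled tenofovir. Its amount is 0.5 ng per sample, equivalent to 10 ng/mL in milk, so even a 1% impurity would add only 0.1 ng/mL, which the calibration intercept would absorb. Carbon-bound deuterium should not exchange appreciably under these mild conditions.

The one group-specific concern is conversion of intact prodrug during storage, extraction or ionisation. Disoproxil is essentially hydrolysed before reaching the circulation, whereas alafenamide circulates briefly and can enter milk. Adding even 3 ng/mL of tenofovir would require complete conversion of about 5 ng/mL of alafenamide. That much is unlikely outside the early period after dosing, and complete conversion requires cleavage of both phosphonate substituents, which brief methanol treatment and cold centrifugation do not favour. Any prodrug fragmenting in the source would elute well after tenofovir. Prompt freezing should keep this contribution small.

The measured means should therefore be close to 15 ng/mL with alafenamide and 5 ng/mL with disoproxil, both comfortably within the calibration range. The alafenamide group should read about threefold higher despite its smaller dose, a difference of about 1.1 in natural log concentration if the groups have similar relative spread.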